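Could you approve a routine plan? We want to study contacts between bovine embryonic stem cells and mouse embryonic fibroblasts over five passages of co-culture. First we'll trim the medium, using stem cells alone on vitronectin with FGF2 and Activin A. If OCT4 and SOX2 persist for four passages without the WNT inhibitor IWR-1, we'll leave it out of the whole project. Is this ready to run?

Your pilot lacks a partner that the real experiment contains. Anything that counteracts that partner will seem expendable until the two meet. Plant pathologists see this when a fungal suppressor of immunity looks inactive because the assay omits the trigger whose effects it suppresses.

Your fibroblasts probably deliver the WNT that IWR-1 opposes. The pilot could pass, and you might then attribute marker loss in co-culture to cell contact when the trimmed medium had allowed it.

So amend the plan. These cells can retain both markers without IWR-1 on vitronectin, but lose them within four to five passages on mouse feeders. The feeder-free result isn't consistent across labs, so verify it in two lines. Compare zero and 2.5 µM IWR-1, each with and without 3 µM CHIR99021 to activate WNT, and add withdrawal on your fibroblasts. The activator should cause marker loss that IWR-1 prevents. Plan on keeping IWR-1 in the co-cultures, even if cells grown alone thrive without it.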